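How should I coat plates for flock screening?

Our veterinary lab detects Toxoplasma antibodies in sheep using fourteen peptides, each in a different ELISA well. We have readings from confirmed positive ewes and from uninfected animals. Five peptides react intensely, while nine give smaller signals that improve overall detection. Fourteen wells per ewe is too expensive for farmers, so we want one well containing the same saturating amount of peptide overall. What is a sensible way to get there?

Best answer: Build the well around your five intense peptides. Using all fourteen looks like the way to keep every positive, but a ewe's signal on a mixture is typically lower than on her best peptide, and it falls further as you add more. The suspected reason is that identical peptides become too scattered for antibodies to grip with both arms, which can happen however much antigen exceeds antibody. Budget for a small sensitivity loss with strong peptides and possibly twenty points or more with moderate ones.

1. Order the peptides by how strongly and how often they react. Give little credit for ewes detected just above the cutoff.
2. Mix only the strong ones, ideally drawn from several proteins. With five, each contributes one fifth of the total concentration.
3. Test the mixture and the individual peptides on the same animals, with one conjugate and substrate. Include faint responders and ewes that recognize just one peptide. Subtract each animal's reading in a well without peptide.
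4. Set the mixture's cutoff using uninfected sheep. It may be higher than your old cutoffs, which can also cost positives.
5. Divide each ewe's mixture signal by her highest individual signal to get retention. Animals whose best signal is below the mixture cutoff divided by typical retention are at risk. Work out retention separately for faint responders.
6. Try the other nine peptides one at a time, resetting the cutoff to hold specificity constant. Keep an addition only if more positives appear than vanish, since it dilutes everything already present.
7. On an independent set of sheep, compare the finished mixture with the fourteen-well test and the best single peptide.

These expectations come largely from human serology, and laboratories disagree about small mixtures, so let your own comparison decide. If too many infected ewes are missed, retain separate wells or look for stronger epitopes.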